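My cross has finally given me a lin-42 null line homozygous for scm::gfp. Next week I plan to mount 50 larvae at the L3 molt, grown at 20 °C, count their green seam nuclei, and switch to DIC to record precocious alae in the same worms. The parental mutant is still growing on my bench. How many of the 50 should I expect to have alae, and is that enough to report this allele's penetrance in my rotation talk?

Expect almost none. Although nearly all unmarked nulls make early alae, scm::gfp can suppress them drastically while seam counts stay normal. Take the allele's penetrance from your parental strain and use the green line for counting. The evidence covers just one null allele, so compare about 20 of each, identically fed and staged, using Fisher's exact test on both any alae and complete alae. If you need both readouts in one worm, try elt-5::his-24::mCherry, which seems harmless here, and check it likewise. Avoid substituting mlt-10::gfp, which also suppresses strongly.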